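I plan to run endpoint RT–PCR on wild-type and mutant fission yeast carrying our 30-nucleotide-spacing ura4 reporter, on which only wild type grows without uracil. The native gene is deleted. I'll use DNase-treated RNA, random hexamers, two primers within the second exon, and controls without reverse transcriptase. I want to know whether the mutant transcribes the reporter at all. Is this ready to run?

Contaminating DNA would be most people's concern, but your DNase treatment and controls cover that.

You are taking a construct that performs well in a growth test over to a gel, which can go wrong because growth needs so little product. A reporter weak enough to stop the mutant may barely splice in wild type, leaving no spliced band to compare. Splicing comparisons then need a separate, intermediate reporter.

That trouble requires your answer to depend on seeing spliced RNA. Both of your primers sit in one exon, so spliced and unspliced transcripts give the same product. Splicing may well be poor in both strains, but either form of RNA demonstrates transcription.

Go ahead with this reporter as planned. A band of the expected size in the mutant, absent without reverse transcriptase, answers your question.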